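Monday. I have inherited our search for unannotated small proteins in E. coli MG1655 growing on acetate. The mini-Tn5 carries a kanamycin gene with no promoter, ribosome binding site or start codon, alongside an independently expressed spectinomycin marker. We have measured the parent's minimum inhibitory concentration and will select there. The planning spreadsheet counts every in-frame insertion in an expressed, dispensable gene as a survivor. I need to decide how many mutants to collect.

I cannot trust that survival assumption. Correctly framed fusions can fail even at this dose, leaving survivors crowded at both extreme ends of dispensable genes. With this reporter I should provisionally expect about a quarter to come through, making the spreadsheet three- to fourfold optimistic.

Still, I shouldn't size the library on gene ends alone. Labs differ, and chloramphenicol fusions in Mycoplasma can cover genes much as ordinary transposons do. The reason is untested, so I need a pilot.

I will build it on spectinomycin and sequence it, then select twice independently on kanamycin and keep the shared sites. Each gets a strand, a frame and a relative position, meaning distance from the start codon divided by gene length. For each positional bin, recovery is selected in-frame sites divided by input in-frame sites. I will keep the terminal bins narrow and plot essential genes separately.

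Expected hits will then be planned in-frame insertions times recovery, summed across bins. That sets my library size, and an empty middle will not disqualify a candidate.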